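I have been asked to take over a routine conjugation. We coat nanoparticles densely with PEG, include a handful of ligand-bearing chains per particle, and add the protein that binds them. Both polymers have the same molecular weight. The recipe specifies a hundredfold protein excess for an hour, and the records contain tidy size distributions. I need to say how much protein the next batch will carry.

Most people would count the ligands and call them all occupied. I can't, because a small end group among equally long chains is easily shielded. Even streptavidin and biotin can slow to around 10²–10³ M⁻¹s⁻¹ there. If our excess amounts to tens of nanomolar, f = 1 − exp(−kCt) predicts only a few percent occupancy. Most particles would be empty, and sizing wouldn't tell me.

My first purchase is therefore shorter background PEG, say 3 kDa beneath a 5 kDa tether. If the coating can't change, I'll start with micromolar protein.

I also need a binding test. I'll drip particles into stirred protein at tenfold concentration steps, wash, equalise particle counts, and record initial capture on a ligand-coated surface, minus a blocked control. Capture must stay well below the transport limit. The protruding version at its plateau supplies my reference, with loading N no greater than the ligand count. Then m = N × (rate/reference rate), and exp(−m) are empty.

Those rate constants rest on narrow evidence, so our own titration decides.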